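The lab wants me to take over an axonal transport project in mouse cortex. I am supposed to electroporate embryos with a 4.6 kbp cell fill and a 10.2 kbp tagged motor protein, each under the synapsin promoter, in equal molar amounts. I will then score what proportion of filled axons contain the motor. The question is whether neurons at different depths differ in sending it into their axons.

The motor plasmid is more than twice as long as the fill. With CAG plasmids in mouse layer II/III, the longer construct labels superficial neurons and the shorter one also labels deeper neurons, even when their molarities are equal. Synapsin constructs are untested in this respect, so I will treat length as a possible confound here.

That matters because an empty axon is my readout. If a deep neuron expresses only the fill, I would record it as keeping the motor out of its axon when it has no tagged motor to send. Sharing a promoter is no assurance against that.

Making the lengths equal largely prevents the separation with CAG, and for me it costs just one cloning step. I can put about 5.6 kbp of noncoding DNA into the fill's backbone, leaving the expression cassette alone. Equal masses will then be equimolar.

I will build the 10.2 kbp fill, inject it with the motor plasmid at 2 μg/μL each, and compare axons by soma depth within each brain.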